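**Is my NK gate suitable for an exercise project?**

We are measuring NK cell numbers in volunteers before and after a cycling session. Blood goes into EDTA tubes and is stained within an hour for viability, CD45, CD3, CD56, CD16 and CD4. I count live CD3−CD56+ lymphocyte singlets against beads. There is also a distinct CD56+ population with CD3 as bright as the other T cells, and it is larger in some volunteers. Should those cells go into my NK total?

No, leave them out and keep your CD3−CD56+ gate.

There is a setting in which CD3 exclusion throws away real NK cells. After direct culture with activated CD4 T cells, some NK cells carry CD3 picked up through contact, and they can stain weakly for CD4 as well. In those experiments you would label the NK cells beforehand, or select them by positive NK markers, and keep the dim events.

Your samples are stained within an hour of leaving the arm, so they have had no such culture. Conventional gating is appropriate for fresh blood. The extra population also has full T cell brightness, which fits ordinary CD56-expressing T cells. Their abundance varies between people, and including them would inflate your NK numbers.

Continue to select live CD45+ lymphocyte singlets, take the CD3−CD56+ events, and convert them to cells per microlitre with your beads. Use the same gate before and after cycling. If the CD3+CD56+ cells interest you, report them separately as a T cell subset.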